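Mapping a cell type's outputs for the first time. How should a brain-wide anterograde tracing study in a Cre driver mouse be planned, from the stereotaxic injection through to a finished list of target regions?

I'd inject a Cre-dependent AAV that labels axons and terminals separately, such as FLEX-mGFP-2A-synaptophysin-mRuby. Pilot the coordinates, then deliver 50 to 100 nl at about 2 × 10¹² vg/ml over five minutes, waiting ten before withdrawing. Aim for four to six accurate injections across both sexes, plus two Cre-negative controls to reveal leak.

Perfuse after three to four weeks, cut 50 µm sections throughout, and immunostain and image every third. Cleared-brain light-sheet imaging is better for following trajectories.

Check starter cells against a cell-type marker and exclude injections labeling neighboring nuclei. Even then, leak can label a few axons from other cell types, so if yours has an axonal marker, costain a spare series and confirm the labeled fibers in each target by confocal. Register sections to the Allen atlas with ABBA or QuickNII, then report bouton density and fraction of total output per region. List targets that reproducibly exceed controls, inspecting each to exclude passing fibers, and confirm surprises retrogradely.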